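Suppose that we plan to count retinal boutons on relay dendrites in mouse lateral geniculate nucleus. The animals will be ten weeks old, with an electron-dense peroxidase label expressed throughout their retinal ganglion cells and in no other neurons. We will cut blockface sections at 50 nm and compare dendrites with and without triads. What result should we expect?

Counting one population among close neighbours goes wrong when the identifying trait is shared. In young zebrafish, for example, pineal neurons express a marker used for an adjacent brain structure and get mistaken for it. In unlabeled geniculate tissue, interneuron dendritic terminals (F2 boutons) can similarly inflate retinal counts, because they too can be large with pale mitochondria. Laboratories' results are mixed, so counts based on appearance need checking for incoming synapses or interneuron parents.

Here, however, identity comes from a label that interneurons lack. An F2 bouton cannot enter the retinal count, however pale its mitochondria.

Expect retinal boutons to be a minority, probably with a larger share on triad-bearing dendrites. No F2 screening is needed. Count labeled boutons of every size, divide by all boutons, and report by dendrite type and branch order.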